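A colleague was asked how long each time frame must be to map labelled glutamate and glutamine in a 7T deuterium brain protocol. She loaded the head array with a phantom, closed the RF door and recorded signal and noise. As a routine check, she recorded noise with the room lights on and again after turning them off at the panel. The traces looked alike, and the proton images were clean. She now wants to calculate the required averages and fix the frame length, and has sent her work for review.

The frame length should wait, because the noise behind the calculation may be avoidably high. A panel can darken the lamps while leaving their drivers and power supplies energised. Any interference they produce near 46 MHz could be in both of her traces, so agreement does not show that either is quiet. Proton images sample a different frequency. She needs a reference recorded with the lighting isolated at its circuit breaker.

1. Have facilities staff find and label the breaker, which may be in the technical room. Confirm that operators may use it and that oxygen monitoring, ventilation, the intercom and emergency lighting stay available.
2. With the phantom loaded and the RF door shut, record deuterium noise without transmitting, at fixed gain and bandwidth.
3. Cycle several times through lights on, panel off and breaker off, so that drift is not mistaken for an effect.
4. Examine each channel's standard deviation and spectrum, and the covariance between channels.
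5. Calculate R, the standard deviation in each state divided by the breaker-off value. That state keeps 1/R of the SNR and needs R² times the averages. If R were 1.2, her frames would be 44% longer than necessary.

Unless the panel proves equally quiet, she should calculate the averages from breaker-off data and run every session that way. The operator settles the participant, warns them of the darkness, closes the door and switches off the breaker, even if the lamps are already out. After confirming that the participant can still be monitored, the operator checks a short noise scan against a similarly loaded breaker-off reference. Excess noise calls for checking other powered equipment and the door seal. Power stays off throughout acquisition and returns before the participant comes out. Prescans and calibration phantoms need the same room state, since transferring coil weights assumes similar noise covariance.

The practice rests on one installation's experience. If her repeats show no difference, the panel will do.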